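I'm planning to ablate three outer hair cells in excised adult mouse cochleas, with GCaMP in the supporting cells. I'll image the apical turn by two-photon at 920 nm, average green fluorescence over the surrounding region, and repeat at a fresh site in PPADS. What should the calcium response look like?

Your average includes the tissue's own light, and a stimulus that changes that light defeats baseline subtraction. When silk and tissue matrix are crosslinked, for instance, the reagents dim the matrix's glow, possibly by oxidation, so the fluorescence assay reads low.

Your stimulus is the lesion, and the known error is upward. Cochlear epithelium can brighten with no indicator, probably through cell shrinkage, so you could overstate both the calcium rise and its inhibition.

The region may brighten for roughly a minute and may respond less in PPADS, although slow calcium waves in adults can be ATP-independent. Unfortunately, tissue without GCaMP can do both, so neither proves calcium. Lesion several indicator-negative littermates with identical turn, depth, power, gain and lesion size, with and without drug. Claim calcium only where the signal follows expressing cells and clearly exceeds those controls, and claim inhibition only if its reduction also exceeds theirs.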